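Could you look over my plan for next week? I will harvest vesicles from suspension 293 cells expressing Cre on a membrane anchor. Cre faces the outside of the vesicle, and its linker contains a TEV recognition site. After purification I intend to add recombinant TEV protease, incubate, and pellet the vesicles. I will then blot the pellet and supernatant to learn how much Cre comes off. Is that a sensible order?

Self-cleaving NS3 linkers release no appreciable extra Cre when isolated 293 vesicles are warmed, which is why those vesicles are made without inhibitor and left unwarmed. Your release works differently, because you supply fresh enzyme to a site exposed on the outer surface. Nothing has to cut itself.

Purify the vesicles, add TEV under the supplier's recommended conditions, and incubate a matching aliquot without enzyme. Pellet both and blot equivalent shares of each fraction, looking for TEV-dependent movement of Cre into the supernatant. Go ahead with purification followed by digestion, as planned.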